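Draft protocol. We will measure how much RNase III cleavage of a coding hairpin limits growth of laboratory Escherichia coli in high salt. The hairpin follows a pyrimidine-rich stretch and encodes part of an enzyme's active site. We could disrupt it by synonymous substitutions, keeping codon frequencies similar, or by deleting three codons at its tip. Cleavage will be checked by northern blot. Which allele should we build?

Comments. Slow translation from rare codons is little concern, since frequencies are matched. The design does resemble one in which erasing a decay signal accidentally writes another. In yeast, synonymous changes after a pyrimidine tract can form a splice acceptor, probably diverting RNA into decay and shrinking the rescue.

That diversion needs a spliceosome, and E. coli has none. An acceptor-like motif cannot send your transcript down that route. The deletion, meanwhile, could damage the active site and affect growth for reasons unrelated to RNA stability. Choose the substitutions and proceed normally.

1. Introduce synonymous changes that break the hairpin's pairing, and sequence the locus.
2. Confirm by northern blot that cleavage has stopped.
3. Measure growth rates of mutant and parent in replicate cultures, with and without salt, and estimate the contribution from the difference.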